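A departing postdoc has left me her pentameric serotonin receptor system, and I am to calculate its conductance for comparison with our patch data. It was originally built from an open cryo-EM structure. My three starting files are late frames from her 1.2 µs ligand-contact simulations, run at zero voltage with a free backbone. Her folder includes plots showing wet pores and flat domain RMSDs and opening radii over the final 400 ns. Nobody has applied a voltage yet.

Before using the usual backbone restraints, I should consider what I would be freezing. The danger comes with coordinates taken straight from a cryo-EM model, where a compact extracellular domain may leave the side entrances narrow. Holding that shape can reduce inward current severalfold, and avoiding it takes roughly a microsecond of unrestrained simulation.

My files have already had longer than that. Their geometry has settled and their pores remain hydrated, so I have no reason to repeat the long runs. I can restrain what I was given and do a standard voltage calculation.

First, I'll confirm that salt and temperature match the patch conditions and that the agonist is in place. I'll commit to all three frames now, so that I cannot favor whichever one later agrees best.

Second, I'll hold each backbone at 5 kcal/mol/Å² to keep the field from deforming it. The reference coordinates will be those of that starting file.

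Third, I'll set the field to the desired voltage divided by the box height, covering 0, ±100 and ±250 mV. Every frame gets at least three 150 ns replicates per voltage, with fresh velocities. That makes 45 runs, or 6.75 µs, and I'll lengthen any condition in which few ions cross.

Fourth, I'll total the net charge passing through the pore and divide by the simulated time. The zero-voltage runs should average to nothing within their noise.

Finally, I'll fit the inward and outward branches individually and set both conductances, and their ratio, beside the recordings. I'll show each frame's values with replicate errors, since conductance varies between conformations and I should not expect an exact match. I can prepare the jobs this afternoon.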